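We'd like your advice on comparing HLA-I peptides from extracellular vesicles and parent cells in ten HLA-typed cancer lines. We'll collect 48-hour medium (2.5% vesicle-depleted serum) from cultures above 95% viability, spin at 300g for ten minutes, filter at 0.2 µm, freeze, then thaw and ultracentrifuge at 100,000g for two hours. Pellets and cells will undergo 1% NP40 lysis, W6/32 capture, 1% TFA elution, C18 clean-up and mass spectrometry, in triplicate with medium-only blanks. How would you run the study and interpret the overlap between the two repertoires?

I first wonder whether the pellet's HLA really comes from vesicles. Dead-cell fragments would resemble the parent cells and inflate overlap, but they would need to supply a substantial share of the HLA. High viability and filtration before freezing make that unlikely, since cells are removed before they can rupture on thawing. Soluble HLA pellets poorly, and the medium blanks address serum background. I would confirm vesicle markers and low calnexin in representative pellets.

My larger concern is sampling depth. Vesicles will probably yield far less HLA than cells, so many cellular peptides will be missed simply because they are scarce. That could greatly lower the apparent overlap without any selective sorting, but it can be handled by also running cell samples diluted to a similar HLA input.

I would pilot one line to set the medium volume, then harvest cells and medium from the same flasks. I would process each pair together with low-binding plastics and separate affinity beads, and inject blanks and vesicles before the richer cell samples, with washes between them. I would search without enzyme specificity against human and bovine sequences, control false discoveries at the peptide level, remove blank-derived signals, and check for mostly 8–12-residue peptides matching each line's alleles.

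I think the plan is sound. I would analyse overlap within each line, reporting both directions and comparing it with the overlap between replicates and between diluted and full cell samples. I expect most vesicle peptides to occur in the parent repertoire, forming a smaller set weighted towards abundant ligands. That would mean the vesicles broadly sample what the cells present. I would call a peptide vesicle-enriched only if its relative intensity is reproducibly higher, and confirm apparently exclusive peptides by targeted measurement in both fractions.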